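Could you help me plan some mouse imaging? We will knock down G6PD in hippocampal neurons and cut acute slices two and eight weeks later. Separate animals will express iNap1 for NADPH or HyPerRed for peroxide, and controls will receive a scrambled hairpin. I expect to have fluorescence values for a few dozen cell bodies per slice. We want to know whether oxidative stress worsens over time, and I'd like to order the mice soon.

Hold the main order until you have run a small eight-week pilot. In older fly neurons with this pathway knocked down, there are anecdotal signs that both sensors lose all fluorescence while controls keep more. This isn't established in mice, but if it happened, a direct comparison could make your most stressed neurons look lowest in peroxide.

1. Take a few knockdown, scrambled and sensorless mice to eight weeks, and image their slices with identical settings. The sensorless slices define background.

2. Consider the two sensors together. Oxidation should lower iNap1 excited at 405 nm and raise HyPerRed, so suspect sensor failure if both are dim. Dividing by a reference fluorophore cannot restore a missing signal.

3. Oxidize the slices and then reverse the change. For iNap1, use 100 µM cumene hydroperoxide followed by 40 µM NADPH. For HyPerRed, use 600 µM H2O2 followed by 10 mM pyruvate. These amounts work in digitonin-permeabilized fly larval eye discs, so they are a starting point for permeabilized slices.

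4. See where resting iNap1 lies between its signals after oxidant and after NADPH. If it sits at the top, the sensor may be saturated and could miss some depletion.

5. Budget extra mice for fixation at eight weeks, so that you have a damage measurement that needs no sensor. Staining for the lipid oxidation product 4-hydroxynonenal is one option, with the antibody titrated for your sections. Include ordinary age-matched histology, since neurons can degenerate without that stain rising.

6. Repeat the background and response checks in both groups at two weeks.

If both groups exceed background and respond at both times, order the cohort as designed. If the eight-week slices are dark or unresponsive, report them as unmeasurable, move imaging to an earlier week that passes, and use the fixed tissue for week eight.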